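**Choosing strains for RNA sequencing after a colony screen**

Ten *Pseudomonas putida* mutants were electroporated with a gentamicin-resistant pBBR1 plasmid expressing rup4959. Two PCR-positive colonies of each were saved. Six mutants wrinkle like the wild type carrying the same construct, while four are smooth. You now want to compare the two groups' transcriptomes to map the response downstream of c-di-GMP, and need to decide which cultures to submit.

The detail that matters is that the cyclase plasmid entered by electroporation. This route has reportedly rearranged pBBR1 rup4959 constructs, whereas conjugation did not. Damaged copies can retain resistance and a PCR target, so your smooth group may include cells that never received the extra cyclase activity. Their transcriptomes would falsely suggest a blocked response. Rebuild the strains before submitting RNA.

1. Grow recipients overnight at 30°C, and the *E. coli* plasmid donor and pRK600 helper at 37°C, each with appropriate antibiotics. Set up wild-type and empty-vector matings too.
2. Pool about 0.75 mL of each partner. Spin down, rinse, and take up in 50 µL LB.
3. Incubate overnight at 30°C on a 0.45 µm filter on antibiotic-free LB agar.
4. Suspend the cells in 10 mL M9 buffer. Spread serial dilutions on LB containing nitrofurantoin at 100 µg/mL and gentamicin at 50–100 µg/mL. Confirm that each unmated parent fails to grow. Do not counterselect with chloramphenicol, because pRK600 confers resistance.
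5. Streak at least 50 exconjugants per strain on selective LB. Inspect them by stereomicroscope after 48 hours at 30°C, as wrinkles appear late. Record proportions and keep every type, since two colonies can miss a split.
6. Extract plasmid from smooth clones and compare it with the stock by restriction digestion or whole-plasmid sequencing.
7. Grow those clones without gentamicin, find sensitive colonies, and confirm plasmid loss by extraction.
8. Mate the plasmid back in and classify another 50. Uniform wrinkling suggests that the previous plasmid was defective, while lasting smoothness points to the chromosome.
9. Complement each mutation before crediting that gene.

Assign the RNA sequencing groups from these verified phenotypes, keeping distinct colony types separate. The rearrangement evidence comes from a single laboratory, with no known rate or mechanism, so your original assignments may hold. Checking plasmids from the saved transformants will show whether yours were affected.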